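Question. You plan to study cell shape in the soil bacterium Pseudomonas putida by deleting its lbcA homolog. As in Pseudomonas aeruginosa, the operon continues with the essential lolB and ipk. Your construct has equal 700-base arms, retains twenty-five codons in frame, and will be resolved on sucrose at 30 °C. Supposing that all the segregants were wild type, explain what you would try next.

Model answer. The experiment relies on a single, conventionally harmless alteration, without testing what it should preserve. Such changes can damage a second function housed in the same structure, exaggerating the need for the first. Thus an alanine substitution that blocks phosphorylation of phospholipase D1 reportedly also inactivates the resting enzyme, by an unknown mechanism.

Here the deletion could remove an internal promoter or destabilize the lolB-ipk transcript despite its correct frame. The resulting deaths would make lbcA seem essential even if it were dispensable.

In P. aeruginosa, lbcA resists in-frame deletion but can be exchanged for the gentamicin cassette aacC1, solely in the operon's direction. Both rescue by the cassette's promoter and transfer to P. putida are inferences, but the shared gene order makes this the best next attempt. I would insert co-oriented aacC1 between the same arms, with its promoter and no terminator, preserving lolB's translation signals. I would counterselect with gentamicin and confirm loss of the vector and target, which would establish dispensability. Keeping the cassette in place, I would measure downstream transcripts and attribute shape changes to lbcA only if supplying it alone reversed them.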